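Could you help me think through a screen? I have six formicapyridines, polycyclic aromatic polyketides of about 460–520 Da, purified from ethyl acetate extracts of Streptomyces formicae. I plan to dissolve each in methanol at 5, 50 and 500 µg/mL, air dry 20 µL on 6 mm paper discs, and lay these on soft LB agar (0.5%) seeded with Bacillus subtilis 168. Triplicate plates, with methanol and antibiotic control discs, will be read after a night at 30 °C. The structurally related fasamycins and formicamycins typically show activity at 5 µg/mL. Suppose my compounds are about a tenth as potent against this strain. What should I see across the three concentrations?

A dried disc releases compound into the moist agar, creating a concentration gradient, and the lawn stays clear wherever the concentration exceeds the inhibitory level while the cells are starting to grow. Your discs will carry 0.1, 1 and 10 µg. Zone size rises roughly with the logarithm of the load, so tenfold lower potency shifts the response by one step in your series.

Aromatic polyketides are fairly hydrophobic, which raises the question of whether enough will leave the paper. To hide the activity, though, yours would have to move much less readily than the fasamycins and formicamycins. Those have similar sizes and scaffolds and are hydrophobic themselves, and soft agar offers little obstruction to molecules of 500 Da. Taking their 5 µg/mL figure as a comparable disc loading, it already allows for this sort of limitation, and your top dose gives a further tenfold margin over the expected threshold.

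At 5 µg/mL, you should see no zone, with growth up to the disc edge. At 50 µg/mL, expect a small zone, perhaps just a narrow rim, resembling what the relatives give at 5 µg/mL. At 500 µg/mL, expect a clear, larger zone, like theirs at 50 µg/mL, although nowhere near ten times as wide. The dried methanol discs should leave the lawn intact, and the antibiotic controls should give clear zones on all three plates.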